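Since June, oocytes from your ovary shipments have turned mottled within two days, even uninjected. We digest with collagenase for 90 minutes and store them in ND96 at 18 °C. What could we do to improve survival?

My best bet is summer oocyte quality, a familiar problem with Xenopus, made worse by a digestion that the weaker cells no longer tolerate. I would work through these in order.

1. Digest more gently. Tease the ovary into small clumps, rock in 1 to 2 mg/mL collagenase in calcium-free OR2, and check every 10 minutes from 30 minutes. Stop when about half the cells are free, then wash at least five times. Retitrate any new enzyme lot.

2. Check for heat in transit. Measure the buffer temperature on arrival and process the tissue that day. If it is above about 22 °C, request cool packs and early delivery.

3. Limit contamination. Use fresh, filtered ND96 with 50 µg/mL gentamicin and 2.5 mM pyruvate. Keep about 30 cells per 60 mm dish, changing the medium and removing dying cells daily. Storage at 16 °C often helps too.

With the next shipment, compare 45 and 90 minute digestions against undigested oocytes separated by hand. If only digested cells mottle, shorten the treatment or defolliculate manually. If all three groups fail in clean medium, the tissue or transport is the likely cause, so send photographs, shipment dates and arrival temperatures with a request for ovary from another frog.

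Resting the cells overnight before injecting lets you discard weak ones without wasting RNA.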